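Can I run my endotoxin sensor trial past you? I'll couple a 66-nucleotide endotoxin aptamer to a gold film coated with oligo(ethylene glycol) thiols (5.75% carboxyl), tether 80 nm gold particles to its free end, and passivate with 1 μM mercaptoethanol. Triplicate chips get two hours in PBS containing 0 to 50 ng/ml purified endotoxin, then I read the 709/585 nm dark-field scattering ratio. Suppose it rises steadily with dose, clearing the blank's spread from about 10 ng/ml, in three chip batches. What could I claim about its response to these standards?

Let's sketch what sets the colour. Each gold particle couples to the film across a small gap, and narrowing that gap shifts scattering towards the red. A rising 709/585 nm ratio therefore fits a change in the aptamer that draws particles closer.

Could abundant proteins stick and mimic this? In serum or a drug formulation they might, but here we have only PBS and purified endotoxin. Even a few percent of protein impurity would amount to roughly 1 ng/ml at our top dose, facing a film coated to resist adsorption. It would have to produce most of the signal to change our reading, which is implausible. Anything contributed by the buffer or the two-hour soak is also present in the blanks.

Could endotoxin itself stick somewhere other than the aptamer? It is amphiphilic, so some adsorption is possible, and 50 ng/ml is far too little to alter the bulk refractive index. Local adsorption would still be a response to our standard, although it would change the explanation. A scrambled aptamer would test that before we claimed sequence-specific recognition.

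We can claim a dose-dependent response to this purified endotoxin in PBS, reproduced across three chip batches, distinguishable from the blank from about 10 ng/ml and rising up to 50 ng/ml after two hours. We should name the endotoxin preparation and call 10 ng/ml an approximate detection threshold unless we calculate a formal limit. Selectivity and performance in real samples would be separate experiments, and this calibration stands without them.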